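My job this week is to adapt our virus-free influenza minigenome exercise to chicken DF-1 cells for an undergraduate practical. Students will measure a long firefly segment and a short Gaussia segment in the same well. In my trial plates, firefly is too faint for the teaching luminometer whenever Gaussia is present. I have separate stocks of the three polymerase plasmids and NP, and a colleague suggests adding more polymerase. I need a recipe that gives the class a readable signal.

The students need more light, and polymerase alone could give them less, even with an improved normalised ratio. NP may become inadequate as its partners increase. That explanation is unproven and DF-1 cells may behave differently, so I will pilot baseline, extra NP, extra polymerase and all four plasmids raised proportionally, keeping total DNA fixed. Each recipe gets the reporters singly and paired. I expect most from the proportional increase, but I will choose it only if raw firefly in paired wells reproducibly exceeds baseline and reads clearly on the teaching instrument.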